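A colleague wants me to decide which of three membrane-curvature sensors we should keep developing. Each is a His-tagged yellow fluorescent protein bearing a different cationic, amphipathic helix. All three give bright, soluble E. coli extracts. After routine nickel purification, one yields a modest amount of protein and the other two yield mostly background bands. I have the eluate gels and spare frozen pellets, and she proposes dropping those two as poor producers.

A quick verdict would mistake poor capture for poor production. Helices like these can keep soluble protein from sticking to nickel, conceivably by shielding the tag. Before ranking anything, I'll give half of each unspun lysate 15–18 hours of gentle room-temperature mixing in 0.2% sarkosyl, then clarify, load and elute with imidazole plus 0.2% sarkosyl. Recovery may climb sharply with the fluorophore intact. That is not established for every fusion, so the untreated halves are my controls. I'll compare unbound target on blots, and brightness per mole after dialysis.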